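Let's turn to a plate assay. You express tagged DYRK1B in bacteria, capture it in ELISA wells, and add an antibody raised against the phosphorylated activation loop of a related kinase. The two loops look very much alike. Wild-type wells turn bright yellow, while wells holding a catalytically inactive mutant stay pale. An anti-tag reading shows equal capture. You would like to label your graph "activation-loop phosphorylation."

What did the inactive mutant lose? It lost every autophosphorylation site at once. An antibody binding any of those phosphotyrosines would give you this plate, however often you repeated it. Similar loops are no guarantee, either. The phospho-HIPK2 (Tyr361) antibody has been used for DYRK1A Tyr321, yet it recognizes bacterial DYRK1A with phenylalanine at that position.

So add wells containing your own tyrosine-to-phenylalanine mutant, expressed exactly like the other two proteins. Read all three with your antibody, a general phosphotyrosine antibody and the tag antibody. Take the inactive wells as phospho-background and divide by the tag signal, skipping wells where the tag is barely detectable.

If the site mutant still turns yellow with your antibody, the assay is not site-specific. You cannot rescue it by subtraction, because the mutation may also change activity. If it stays pale, make sure it still carries phosphotyrosine elsewhere, or you may simply have made a second dead kinase. Tandem mass spectrometry can settle an ambiguous case. Until then, label your graph "tyrosine autophosphorylation."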